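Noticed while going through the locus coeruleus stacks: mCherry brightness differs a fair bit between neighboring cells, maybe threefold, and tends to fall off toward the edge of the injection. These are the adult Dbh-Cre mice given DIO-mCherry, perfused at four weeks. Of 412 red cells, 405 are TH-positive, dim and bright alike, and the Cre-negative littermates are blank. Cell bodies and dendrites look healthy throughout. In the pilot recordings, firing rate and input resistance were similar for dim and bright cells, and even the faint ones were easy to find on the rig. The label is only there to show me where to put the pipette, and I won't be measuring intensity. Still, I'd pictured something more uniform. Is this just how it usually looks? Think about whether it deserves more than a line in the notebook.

Yes, that's how it usually looks, and a line in the notebook is all it needs. Each neuron takes up a different number of viral genomes, so neighbors can easily differ threefold, and cells toward the edge of the injection see less virus. Cre only switches each copy on, so it doesn't even out the expression. The uniform look you pictured is more typical of a reporter mouse, where every cell carries the same number of copies.

You've also already checked what would matter. With 405 of 412 cells TH-positive, your specificity is about 98%, and the blank littermates argue against Cre-independent leak. Healthy morphology and similar physiology in dim and bright cells give you no reason to suspect that expression level is affecting them. Since you can find even the faint ones on the rig, the label is doing its job.

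I'd write something like: "mCherry intensity varies about threefold and declines toward the injection edge, consistent with viral copy number; 405/412 TH-positive, Cre-negative controls blank, pilot physiology similar in dim and bright cells." That count will be useful in your methods later.

Keep the same virus, dose and four-week wait, and patch whichever red cells look healthiest.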